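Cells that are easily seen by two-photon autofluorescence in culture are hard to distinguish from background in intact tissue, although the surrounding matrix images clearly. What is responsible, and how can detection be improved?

The likeliest cause is poor contrast. Cellular NAD(P)H and flavins are weak emitters that stand out against clear buffer, but in tissue they compete with much brighter elastin and cross-linked collagen. Scattering and aberration weaken them further, while the matrix has signal to spare. Cells in tissue may also be smaller and metabolically different from cultured ones.

I would work through these steps in order:

1. Favor the cells spectrally. Excite NAD(P)H at 740 to 760 nm and collect at about 430 to 490 nm, since its excitation falls steeply beyond 800 nm, where collagen still images well. Send the second harmonic, at half the excitation wavelength, to a separate channel.
2. Collect more photons. Zoom in and sum registered fast frames for a total of 5 to 10 seconds. Raise power cautiously with depth, and back off if repeat scans show bleaching or new bright spots.
3. Separate by lifetime, if available. Elastin overlaps NAD(P)H spectrally, so filters won't remove it. Pool each candidate's photons and compare its phasor position with adjacent fibers.
4. Reduce optical losses. Start shallow, use a high numerical aperture water immersion objective with non-descanned detectors, and adjust the correction collar at depth.
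5. Take stacks at 1 to 2 µm steps. A cell has a dark nucleus and ends within a limited depth, whereas a fiber seen end on continues.

The quickest diagnostic is to image the same cell type near an exposed surface and deeper down. If only shallow cells are visible, work on optics and exposure. If both are lost among bright fibers, work on spectral and lifetime separation. Keep excised tissue fresh and oxygenated, because its metabolic signal changes quickly and fixation adds background.

If the cells remain ambiguous, label a test specimen with a red-emitting antibody or use a reporter, recording autofluorescence before staining. That shows whether they are undetectable or simply look different from those in culture.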